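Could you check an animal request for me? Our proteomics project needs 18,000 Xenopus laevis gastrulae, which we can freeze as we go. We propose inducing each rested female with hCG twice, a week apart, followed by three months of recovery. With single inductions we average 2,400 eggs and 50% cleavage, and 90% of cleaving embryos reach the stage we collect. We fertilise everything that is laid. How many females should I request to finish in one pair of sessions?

Request eleven as your working estimate. Simply doubling your usual output suggests nine, but two inductions should give you twice the eggs and only about 1.7 times the embryos. The second clutch is generally full-sized, while its fertilisability tends to be lower.

Allowing for later losses, you need 18,000 / 0.90 = 20,000 cleaving embryos. Each female should provide 2,400 × 0.50 = 1,200 in the first week. For the second, retain the 2,400 eggs and take 0.65 of your normal cleavage, which gives 780. Dividing 20,000 by the combined 1,980 gives just over ten, so round up. Set out the same number of dishes per female on both days.

Clutches differ greatly, so dish them separately, score them early and update the forecast using your actual first-week counts.

In the ethics application, describe 0.65 as a cautious assumption, because the reduction in cleavage is less certain than the maintained egg number. If you repeat the schedule, calculate your own ratio over several cycles, including rested females fertilised with the same sperm to reveal bad days.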